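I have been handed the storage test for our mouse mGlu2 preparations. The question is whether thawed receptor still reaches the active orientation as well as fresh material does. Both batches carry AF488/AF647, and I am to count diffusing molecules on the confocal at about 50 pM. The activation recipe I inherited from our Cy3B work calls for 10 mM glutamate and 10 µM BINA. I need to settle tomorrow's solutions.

Each burst will be one receptor crossing the focus, seen above whatever the solution emits. At 488 nm, BINA adds to that glow, so the inherited dose could bury bursts beyond any subtraction. I'll use 1 µM and keep the 10 mM glutamate, which should leave bursts clear and still reorient mGlu2 fully. The background evidence is only qualitative, so I'll run protein-free blanks with and without BINA. I'll also confirm that both doses give equal active fractions with our mouse reorientation construct labeled with Cy3B.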